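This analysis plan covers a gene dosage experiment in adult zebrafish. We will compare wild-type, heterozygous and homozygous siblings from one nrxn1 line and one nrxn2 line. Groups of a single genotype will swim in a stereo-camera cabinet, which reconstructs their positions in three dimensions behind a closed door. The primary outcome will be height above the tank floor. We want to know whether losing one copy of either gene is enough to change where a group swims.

Record every genotype both inside the cabinet and exposed to the room, and make the change in its gap from wild types a planned comparison. Enclosure reduces or erases severe bottom-dwelling in nrxn2 shoals and brings out surface-dwelling in nrxn1 shoals. Wild types show no evident change, so steady controls cannot validate the cabinet. This particular housing may or may not have that effect, and we need to find out before calling any heterozygote unaffected.

1. Allocate about four shoals of ten per genotype to each setting as a start. Use fresh shoals, or counterbalance the order if fish must be reused.
2. Keep the tank and water depth identical throughout.
3. For exposed sessions, stand the transparent tank uncovered in the middle of the room, under ceiling lights of about 400 lux, with a light panel 40 cm behind it. For enclosed sessions, shut the cabinet and hold its overhead light constant. Whether the fish are responding to a sense of shelter or to the illumination, the same comparison is needed.
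4. Allow five minutes of acclimatisation, then record for ten minutes, with a side view in both settings.
5. Calculate each shoal's occupancy of the top, middle and bottom thirds. A bottom score alone can miss crowding at the surface.
6. With shoals as replicates, fit genotype, setting and their interaction for each line and zone. For heterozygotes and homozygotes separately, estimate (mutant minus wild type, enclosed) minus (mutant minus wild type, exposed), with its confidence interval.
7. Report the gaps in both settings against a smallest meaningful difference chosen before recording. Treat intervals that include both zero and that difference as inconclusive.

We will conclude that one working copy suffices for normal depth only if the heterozygote intervals exclude a meaningful difference both in the cabinet and in the room.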